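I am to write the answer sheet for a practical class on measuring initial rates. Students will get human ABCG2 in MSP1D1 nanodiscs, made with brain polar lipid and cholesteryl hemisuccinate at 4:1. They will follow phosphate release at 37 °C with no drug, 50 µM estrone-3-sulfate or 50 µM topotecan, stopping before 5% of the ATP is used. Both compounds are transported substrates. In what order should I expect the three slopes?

I needn't fear lines bending as ATP runs out, since so little will be consumed. I am less comfortable ranking anything against a baseline that is itself a working catalytic cycle. Bound substrate replaces that cycle with another, which has its own speed. Roughly, v = (1 − f) × v_empty + f × v_loaded, where f is the fraction cycling with drug. The slope rises only if v_loaded exceeds v_empty, and a change of environment could swap their order.

For this class, the nanodiscs make v_empty high. If I wrote "both substrates above the control" from habit, I could be marking correct work wrong and sending students off to hunt for pipetting errors.

The equation can't tell me which drug lands where, so I need their known behaviour in this membrane. Both stimulate ABCG2 in liposomes, but in these discs topotecan reverses and slows hydrolysis. It probably holds up closure of the transporter. The smaller estrone-3-sulfate still stimulates, so "already at maximum" would be a wrong answer too.

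My sheet will say estrone-3-sulfate steepest, no drug next, and topotecan shallowest, with a note that a lower slope doesn't rule out transport. The evidence across batches is thin, so before printing I'll run all three, plus a known inhibitor, on the class preparation with 2 mM ATP and 10 mM MgCl₂.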